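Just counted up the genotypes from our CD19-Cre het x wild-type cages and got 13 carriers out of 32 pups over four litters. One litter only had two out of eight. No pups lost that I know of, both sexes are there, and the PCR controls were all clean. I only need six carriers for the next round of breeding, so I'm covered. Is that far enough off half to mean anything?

No, that's ordinary sampling noise. You'd expect 16 carriers out of 32, with a standard deviation of nearly three, so 13 is only about one standard deviation low. A perfectly Mendelian cross would land at least that far from half nearly 40% of the time, and anything from about 11 to 21 would be unremarkable.

The litter with two out of eight is no concern either. Two or fewer carriers turn up in about one in seven litters of that size, so across four litters you had nearly even odds of seeing one. With clean controls and no known losses, there's no reason to regenotype.

Go ahead and pick your six, ideally from several litters, and pair them at six to eight weeks old. If you have space, keep a spare male until the first pregnancies show. Since the usual CD19-Cre is a knock-in that disrupts Cd19, keep Cre on just one side of each cross so that you don't produce CD19-deficient homozygotes.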